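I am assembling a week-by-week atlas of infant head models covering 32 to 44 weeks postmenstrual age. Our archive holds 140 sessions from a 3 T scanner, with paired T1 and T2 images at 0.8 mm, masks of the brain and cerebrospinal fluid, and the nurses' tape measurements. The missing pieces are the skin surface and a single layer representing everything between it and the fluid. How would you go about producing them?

I would build both from a thresholded T1. Although FSL Betsurf accepts your paired images, including T2 can make the 95th-percentile scalp error two to three times larger, and term babies are affected as well as preterm ones. Thresholding is about as accurate on average as Betsurf without T2, and its worst failures tend to be far smaller.

Begin by removing sessions with incomplete scalp coverage or outlines distorted by movement or swelling. Split each T1 histogram where w0 × w1 × (m0 − m1)² peaks, w being each group's proportion of voxels and m its mean intensity. Fill the head in all three planes. Its outermost voxels give the skin surface, and subtracting your masks from the filled head gives the combined skull and scalp.

Then validate locally, because the evidence is slim and references drawn on T1 may flatter T1 methods. Outline three infants at each of four ages, with colleagues repeating two to show human disagreement. For thresholding and T1-only Betsurf, plot each infant's mean, 95th-percentile and maximum two-way boundary distance against age. Break near-ties in the mean using the tails. Lastly, check circumferences against the tape for correlation and offset.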